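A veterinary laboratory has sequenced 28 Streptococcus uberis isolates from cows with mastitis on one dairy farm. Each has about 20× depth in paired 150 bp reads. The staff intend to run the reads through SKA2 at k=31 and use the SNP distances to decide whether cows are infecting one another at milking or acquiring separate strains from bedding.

Consider what a SNP must survive to be counted. A read of length L contains L−k+1 k-mers, so k-mer coverage here is at most 20 × 120/150 = 16. Rejecting k-mers with any base below Q20 lowers it further.

Suppose the remaining counts are Poisson with mean 7. A true k-mer reaches the default minimum count of 5 with probability 0.83. Both isolates must retain it, giving 0.83² ≈ 0.68. A minimum of 3 gives 0.97² ≈ 0.94. Alignments requiring presence in most isolates compound the loss, so defaults can erase over half the SNPs and mimic cow-to-cow spread.

The threshold must therefore follow the observed counts. Run `ska cov` at k=31, including the shallowest isolates. It fits w·Poisson(1) + (1−w)·Poisson(c), where w is the error fraction and c is true coverage, and suggests the first count where true k-mers dominate. At this depth, the histogram's trough is a more sensitive choice.

Pass your choice, probably 3, to `ska build --min-count`, recompute distances, and check that the clusters hold at neighbouring thresholds. Roughly a tenth of SNPs may still be missed.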